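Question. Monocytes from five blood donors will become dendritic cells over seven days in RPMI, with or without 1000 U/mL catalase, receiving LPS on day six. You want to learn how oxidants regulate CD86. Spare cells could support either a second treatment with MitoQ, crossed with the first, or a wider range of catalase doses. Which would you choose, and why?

Model answer. The intervention acts outside the cells and lasts long enough for them to adapt. Cells continually deprived of their own product may make more, so its internal level need not follow the external one. A dose series could therefore show CD86 falling neatly with catalase, and be misread as proof that maturation needs more oxidant.

In these cultures, on limited evidence, catalase lowers medium H₂O₂ but raises the intracellular oxidant signal, probably by stimulating production. Low CD86 may reflect an excess.

Choose the crossed design. Titrate MitoQ from about 20 nM for a lower signal with intact viability, and include vehicle controls. In every arm, measure medium peroxide by Amplex UltraRed and cellular oxidants by CellROX. Recovery of CD86 would implicate increased intracellular oxidants, whereas mimicking or deepening the catalase effect would suggest oxidant loss.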